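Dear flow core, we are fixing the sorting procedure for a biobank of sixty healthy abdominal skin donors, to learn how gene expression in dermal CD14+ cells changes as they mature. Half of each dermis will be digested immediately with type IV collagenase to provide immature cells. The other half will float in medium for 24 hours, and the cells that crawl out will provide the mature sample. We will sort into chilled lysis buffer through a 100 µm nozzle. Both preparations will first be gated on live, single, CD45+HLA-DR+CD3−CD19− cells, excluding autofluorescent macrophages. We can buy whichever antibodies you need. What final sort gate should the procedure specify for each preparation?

It helps to start with what the comparison assumes. To attribute an expression difference to maturation, you need the same kind of cell in both tubes. Digestion releases cells whether or not they can move, whereas the floating method collects only those that crawl out. An identical CD14+ gate can therefore capture different mixtures.

That matters in dermis, because removing autofluorescent macrophages does not leave a uniform CD14+ population. The remainder includes macrophage-like, monocyte-derived cells that lack CD1c, and dendritic-like cells that carry both CD1c and CD11c. The dendritic-like cells are better equipped to migrate, so they are likely to be enriched in the medium, while the digest retains more of the macrophage-like cells, although results on this differ between laboratories. With CD14 alone, that difference in composition could look like genes switching on and off during maturation. Sixty donors would only make the misleading result more consistent.

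Next, consider whether the markers survive preparation. Enzymes can clip surface proteins, but type IV collagenase is comparatively gentle, and CD1c and CD11c should remain usable. CD14 can fall during culture, so you may lose some maturing cells, but widening the gate to CD14-negative cells would admit conventional dendritic cells and do more harm. Nor should you define the two samples with CD83 or CCR7, since that would select for part of the change you want to measure.

The 100 µm nozzle and chilled lysis buffer suit these cells. The narrower gate will give fewer of them, but each pair of samples will be much more comparable.

After your existing gates, sort CD14+CD1c+CD11c+ cells from both preparations, setting the CD1c and CD11c boundaries with fluorescence-minus-one controls for each preparation. I am fairly confident this is the best-matched population, although shared markers cannot prove that the migrated cells matured from those found in the digest.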